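An enzyme that works slowly on cellulose fibres and quickly on soluble chains seems to prefer the soluble ones. Yet it may simply be stuck to the fibres, within reach of few chains. Plenty of albumin can raise the rate, and closely agreeing replicates give no warning of the bias.

A strong RNA signal on nitrocellulose can also deceive. The membrane should retain only RNA crosslinked to protein, but some products keep uncrosslinked RNA by an unknown mechanism. A control without crosslinking exposes this. The shared pattern is unplanned retention by a solid, which repetition faithfully reproduces.

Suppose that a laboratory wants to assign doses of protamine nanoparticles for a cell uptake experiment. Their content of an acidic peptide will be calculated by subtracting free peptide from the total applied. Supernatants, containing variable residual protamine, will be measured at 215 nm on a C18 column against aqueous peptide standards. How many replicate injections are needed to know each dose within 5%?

The calculation assumes that an instrument's surfaces treat two kinds of solution equally. Where they withhold more from one, the error has a direction, and averaging cannot remove it. The HPLC system takes the place of the fibres and membrane, and the peptide is the material retained. Standards without protamine are especially vulnerable. Their reduced areas would inflate free peptide, so particle content would be underestimated and cells would receive more than intended.

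Replication must therefore wait for a carry-over test. Acidic peptide can stay behind and appear one injection later despite a stronger gradient. Protamine counters this, possibly through ion pairing, though support is limited. Add 75 µg/mL to every standard and separated supernatant, confirming clarity and peak separation. Run the highest standard spiked and unspiked, each followed by a protamine-only blank. Once the blank after the spiked standard shows negligible peptide, and peptide added to a real supernatant is recovered, use the scatter among spiked samples to choose the replicate number.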